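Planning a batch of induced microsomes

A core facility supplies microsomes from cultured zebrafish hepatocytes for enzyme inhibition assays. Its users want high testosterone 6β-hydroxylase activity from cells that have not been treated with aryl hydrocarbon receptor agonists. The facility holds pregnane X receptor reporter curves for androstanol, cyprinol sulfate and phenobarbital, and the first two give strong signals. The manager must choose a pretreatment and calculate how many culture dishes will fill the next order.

A plan based on reporter signal would probably choose the wrong pretreatment and use too many dishes. Expect androstanol to deliver only about half the activity of millimolar phenobarbital, and cyprinol sulfate little more than untreated cells. Phenobarbital works although fish lack the constitutive androstane receptor. The other two may be metabolized by hepatocytes, an unproven explanation that can be checked by replenishing them.

The reporter remains useful for setting concentrations. Treat pilot cultures for 48 hours across each compound's reporter-active range, carrying phenobarbital to about 3 mM. Measure 6β-hydroxylation and viability, fit Hill curves, and select the treatment with the highest well-tolerated activity. Prepare microsomes from that treatment and calculate:

dishes required = total activity ordered/(activity per mg × mg recovered per dish)

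At equal protein recovery, halving the specific activity doubles the dishes, and therefore the fish, required. Use locally measured rates, because the evidence for the expected ranking is slender. If customers will use another substrate, repeat the pilot with it, since rankings depend on the reaction measured.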